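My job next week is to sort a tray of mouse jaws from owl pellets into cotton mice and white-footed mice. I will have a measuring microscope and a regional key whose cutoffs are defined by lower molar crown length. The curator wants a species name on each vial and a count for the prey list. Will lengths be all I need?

Widths would matter if I were judging third molars against the inhibitory cascade, the rule that predicts them from the first two. Cotton mice come out above that prediction by length and below it by length-times-width area, so I would then analyze both on the same jaws.

Here I am only matching teeth to a key built on length. No developmental prediction is involved, and an area would have no cutoff to be compared with. I will measure lengths as the key directs, set aside borderline jaws, and label the vials.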